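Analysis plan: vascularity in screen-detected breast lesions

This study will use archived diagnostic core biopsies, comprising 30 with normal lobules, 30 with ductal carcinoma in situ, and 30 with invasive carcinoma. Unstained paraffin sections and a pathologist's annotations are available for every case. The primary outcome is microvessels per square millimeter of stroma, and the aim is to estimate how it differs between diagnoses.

Most capillaries within normal lobules may express CD36 yet lack detectable CD31 and von Willebrand factor, while carcinoma vessels are predominantly CD31-positive and CD36-negative. Because CD31 alone could depress the baseline, we will costain for CD36 and CD31 and divide vessels positive for either, counted once, by stromal area. Adipocytes will be excluded. A pilot will validate CD36-only profiles by laminin sheaths, single-file erythrocytes, and continuity with CD31-positive vessels. Since evidence across laboratories is inconsistent, analysts must check the fraction that CD31 misses in each group.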